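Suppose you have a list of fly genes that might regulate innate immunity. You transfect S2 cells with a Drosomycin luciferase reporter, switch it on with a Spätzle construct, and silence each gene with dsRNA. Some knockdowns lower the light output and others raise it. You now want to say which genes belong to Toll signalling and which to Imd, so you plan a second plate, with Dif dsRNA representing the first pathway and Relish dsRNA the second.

A specialist would stop at the Relish well. In Spätzle-stimulated S2 cells, the Drosomycin reporter needs Relish as well as Dorsal. Silence either one, or MyD88, and most induction disappears. Silence Dif, PGRP-LC, Imd, Tab2 or Kenny, and it largely stays. Your planned plate would therefore make a Toll response look like Imd signalling. Perhaps Dorsal and Relish cooperate at the promoter, although knockdowns cannot tell us that. What you should remember is to assign pathways by silencing upstream components.

Begin by calibrating with all eight of those knockdowns, because results differ between labs and your stock may behave differently. Deliver dsRNA, reporter, actin-driven normaliser and Spätzle construct together, include GFP dsRNA wells with and without induction, and read about 48 hours later.

Call the reporter-to-normaliser ratio R. Percent activity is 100 × R(knockdown) / R(induced GFP), and the uninduced well shows you what complete loss looks like. MyD88 is your control that should block. Imd or Kenny is your control that should not.

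How do you know those Imd-side dsRNAs work? Try them on an Attacin A reporter, stimulated for four hours with heat-killed E. coli. If they suppress that response and spare the Spätzle response, upstream Imd signalling is unlikely to explain the need for Relish. If they lower both, look for unintended Imd stimulation.

Next, take each gene whose knockdown raises the signal and co-silence it with MyD88 or Imd. Suppression tells you which adaptor is needed. It does not put your gene upstream, since a downstream inhibitor could be restraining that adaptor's basal signal.

Finally, go to flies, infected and uninfected, and measure several target genes, because they can move in opposite directions. Do not carry the Dorsal and Relish rule into adults, where Dif is the main Toll effector, and recalibrate whenever you change cell stock, promoter or stimulus.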